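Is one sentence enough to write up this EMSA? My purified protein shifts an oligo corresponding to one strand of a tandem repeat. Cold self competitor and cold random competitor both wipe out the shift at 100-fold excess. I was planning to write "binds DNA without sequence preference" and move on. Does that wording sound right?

Write "binds DNA, with sequence preference undetermined." At that excess, even a much weaker ligand can take most of the protein, so a strongly selective protein can give your result. You may also have labeled the strand it likes less.

To settle it, titrate protein against each strand separately, the duplex, and scrambles matched for length and composition, for example by surface plasmon resonance. Use several repeat copies, fit apparent dissociation constants, and report their ratios. Similar values would support your wording for those sequences. If you claim only DNA binding, skip the extra work.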